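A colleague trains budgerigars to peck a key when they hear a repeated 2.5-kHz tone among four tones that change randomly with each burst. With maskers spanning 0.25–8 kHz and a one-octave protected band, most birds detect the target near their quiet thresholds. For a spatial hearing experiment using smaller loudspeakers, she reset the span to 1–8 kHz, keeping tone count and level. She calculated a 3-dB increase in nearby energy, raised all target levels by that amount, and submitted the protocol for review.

Her arithmetic is correct. Excluding the protected band, the width falls from four octaves to two, and 10 log10(4/2) is 3 dB. However, this says nothing about whether a bird can still pick the target out of the mixture. In people, restricting a sparse random masker to about three octaves around the target can cost roughly 20 dB, leaving it as effective as tones placed inside the protected band. The evidence is limited, the mechanism is unsettled, and the figure may not transfer to birds. Still, a shift of that size could put most of her targets below threshold and look like a loss of training. She should revise the protocol as follows.

1. Subtract each bird's quiet threshold from its masked threshold. Birds near quiet have the most to lose, while heavily masked birds may barely change, so differences between birds may shrink.

2. Measure an energetic reference with four tones at the usual level and timing, all within a third of an octave of 2.5 kHz. This is her first estimate of the narrow-range threshold when target and masker share a loudspeaker. Until she has it, starting levels and limits should allow for about 20 dB of extra masking, within safe exposure levels.

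3. Interleave both ranges in the same birds, using loudspeakers that reproduce both, so practice and individual ability do not pass for a range effect. Add a narrow condition with two tones, which matches the original one tone per octave and helps separate bandwidth from density.

4. Subtract the separated threshold from the co-located threshold within each range to obtain spatial release. The old broadband baseline cannot serve for the new masker.

5. Inspect individual birds before interpreting small release. A bird already near quiet has little masking to escape. The narrow range may reveal far more release, although heavy masking does not ensure it.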